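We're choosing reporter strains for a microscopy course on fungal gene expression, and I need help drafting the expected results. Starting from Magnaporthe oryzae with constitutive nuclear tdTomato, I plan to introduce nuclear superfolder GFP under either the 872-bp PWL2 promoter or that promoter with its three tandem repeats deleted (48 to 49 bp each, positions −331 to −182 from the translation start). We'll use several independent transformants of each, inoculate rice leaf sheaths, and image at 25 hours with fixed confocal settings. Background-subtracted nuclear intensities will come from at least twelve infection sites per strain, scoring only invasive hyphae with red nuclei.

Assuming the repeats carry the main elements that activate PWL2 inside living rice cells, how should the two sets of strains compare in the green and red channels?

I first ask whether nuclear fluorescence measurements, which work best in thin, clear cultured cells, transfer to infected rice. They rely on low background, a short light path and enough oxygen and time for fluorophore maturation. Leaf sheath epidermis is clear, aerated and nearly free of chlorophyll, and at 25 hours young invasive hyphae generally occupy living cells. Wall autofluorescence would have to rival a bright GFP nucleus to obscure the comparison, which is unlikely when I locate nuclei in red and subtract local background.

I also wonder about spacing, since the deletion brings upstream DNA about 150 bp closer to the gene. To reverse the prediction, that would have to create activation strong enough to replace the repeats, which is unlikely if they carry the main elements. A same-length neutral replacement would matter only for proving the mechanism.

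I therefore expect the intact promoter to give clearly green nuclei in invasive hyphae, and the deletion to give much weaker green, probably near background. Red nuclei should be similarly bright in both sets, so merged images will show yellow-green versus red nuclei. Insertion site and infection stage will add scatter, but the difference should hold across transformants.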